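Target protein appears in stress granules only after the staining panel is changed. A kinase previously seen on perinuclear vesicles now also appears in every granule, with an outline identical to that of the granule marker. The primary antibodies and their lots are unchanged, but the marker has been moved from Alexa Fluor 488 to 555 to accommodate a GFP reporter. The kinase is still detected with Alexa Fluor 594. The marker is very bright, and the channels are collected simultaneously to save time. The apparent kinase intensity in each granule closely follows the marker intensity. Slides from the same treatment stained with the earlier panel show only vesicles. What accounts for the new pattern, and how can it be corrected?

This is almost certainly bleed-through from Alexa Fluor 555 into the 594 channel. Their emission spectra overlap substantially, so simultaneous acquisition records the bright marker as kinase, explaining the identical outlines and matching intensities.

1. Confirm it with stressed cells stained for the marker alone, imaged at the current settings. Granules in the kinase channel establish bleed-through. A slide stained only for the kinase should show just vesicles.
2. Move the kinase to Alexa Fluor 647 with a highly cross-adsorbed secondary. GFP, 555 and 647 separate well on most instruments, making this the most reliable correction.
3. Acquire sequentially, with one laser active at a time and the 555 window at roughly 565 to 610 nm. Sequential scanning alone may not rescue the existing pair, because a 561 nm laser excites both dyes. To save time, GFP and 647 can usually share a track.
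4. Dilute the marker primary a further two- to fivefold to reduce spillover, then repeat the single-colour controls, including GFP alone.

If far-red detection is unavailable, move the bright marker to Alexa Fluor 405 and omit DAPI. Existing slides can be reimaged with spectral unmixing against single-stained references.

Should the marker-only slide be clean, add the 594 secondary without the kinase primary to test for antibody cross-reaction. The current images should not be scored as kinase recruitment.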